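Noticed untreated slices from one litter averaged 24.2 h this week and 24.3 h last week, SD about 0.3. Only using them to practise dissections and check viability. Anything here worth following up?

No, there's nothing to follow up. A 0.1 h difference is six minutes, well within your 0.3 h scatter and about what changing the fitting window can produce. Both averages are normal for untreated slices.

For dissection practice, the more useful measures are how many slices are rhythmic and whether they hold a clear rhythm for five or so cycles. If most do, carry on as you are, and keep these numbers as a baseline for your real experiments.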